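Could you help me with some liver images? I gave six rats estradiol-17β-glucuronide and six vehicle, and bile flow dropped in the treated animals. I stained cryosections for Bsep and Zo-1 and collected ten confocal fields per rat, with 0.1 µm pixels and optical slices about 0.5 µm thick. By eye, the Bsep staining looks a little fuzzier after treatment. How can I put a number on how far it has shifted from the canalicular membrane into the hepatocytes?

Measure Bsep in narrow windows on the Zo-1 peaks, divide by nearby cytoplasmic Bsep, and leave out the canalicular center. Your thin slice can cross either microvilli or open lumen there, so a dim center need not mean retrieval. This probably explains why center ratios and inside/total fractions separate groups less well, although the explanation is untested.

1. Draw perpendicular profiles, 8 µm long and 0.3 µm wide, across straight, unbranched canaliculi.
2. Looking only at Zo-1, require peaks 0.8–2.5 µm apart, heights within 15%, a valley below 20% of the lower peak, and flat tails. Keep the best 20–30 per image by symmetry and valley depth.
3. Sum Bsep over both sides in M, a 0.5 µm window centered on each peak; N, the next 0.5 µm outward; and F, a 1 µm window deeper in the cytoplasm.
4. Calculate M/(N + F), which falls with retrieval.

Average within each rat and compare six values against six. Confirm that the vehicle animals agree, and report whole-profile variance as a cross-check.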